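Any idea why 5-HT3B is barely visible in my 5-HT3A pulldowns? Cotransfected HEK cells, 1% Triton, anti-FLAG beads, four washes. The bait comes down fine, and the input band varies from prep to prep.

The variable input makes uneven 5-HT3B expression my first suspect, leaving your bait mostly as 5-HT3A homomers.

- Try A:B DNA ratios of 1:1, 1:3 and 1:5 at constant total DNA, harvesting at 48 hours.
- B may be aggregating or staying insoluble. Elute at 37°C for 30 minutes instead of boiling, and check the lysis pellet.
- Less likely, the complex is separating. Try 1% DDM for lysis and three quick washes in 0.05%.

Blot equivalent fractions of input, pellet, flow-through, first wash and eluate. Weak B everywhere points to expression or detection, while plenty in the flow-through despite depleted bait means it is unassembled or dissociated. Include a B-only pulldown to check that the faint band is specific.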